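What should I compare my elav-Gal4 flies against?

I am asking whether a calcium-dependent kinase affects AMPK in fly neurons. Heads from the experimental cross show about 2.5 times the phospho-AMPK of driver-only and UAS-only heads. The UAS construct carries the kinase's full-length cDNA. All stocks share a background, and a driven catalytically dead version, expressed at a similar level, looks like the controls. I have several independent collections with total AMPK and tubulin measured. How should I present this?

Most people would start by comparing the driven flies with the driver-only and UAS-only controls, and here that is correct. Those controls fall short when the UAS construct is an RNAi hairpin, because driving a hairpin in neurons can double or triple head phospho-AMPK even without a target. In that case you would need a driven non-targeting hairpin for the baseline. Your construct expresses a protein from a cDNA, so you are not inducing RNAi and have no reason to add a hairpin line.

Plot the phospho-to-total AMPK ratio for every independent collection, and use tubulin to show whether total AMPK changed. Test the active kinase against each of the two controls, allowing for blot differences, and give fold changes with confidence intervals.

Also compare the active and dead versions directly, since that addresses the burden of making extra protein. If these contrasts hold, you can conclude that neuronal overexpression of the kinase raises head AMPK phosphorylation in a way that depends on its catalytic activity.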